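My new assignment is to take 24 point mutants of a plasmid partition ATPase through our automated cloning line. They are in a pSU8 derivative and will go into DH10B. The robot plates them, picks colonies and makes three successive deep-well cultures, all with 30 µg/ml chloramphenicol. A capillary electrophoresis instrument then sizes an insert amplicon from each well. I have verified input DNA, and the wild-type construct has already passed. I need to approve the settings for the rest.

Two settings need changing, and the antibiotic comes first. Mutant ATPases can burden their host, and in this vector a standard chloramphenicol dose can then enrich plasmids with IS10 inserted just ahead of cat, probably because they confer better resistance. DH10B can supply the element. The wild type's success does not clear the panel, since one amino acid change can make a construct susceptible.

I will have both the agar and the broth reservoirs made up at about 10 µg/ml, starting with the transformation plates. Untransformed DH10B will show whether that is sufficient, and any increase will be the smallest that stops its growth. I will drop the unnecessary transfers, archive the input DNA and ask whether we have a host confirmed to be free of IS10.

The second setting is the quality check. An insert amplicon would be the same length after this event, so the instrument would pass affected wells. Instead I will load digests that separate vector from insert, using enzymes with no site in IS10 and a sizing kit that covers the larger fragment. For every variant, the software should flag a peak at the designed backbone length plus 1.3 kb, even when the normal peak is also present, because that indicates a mixture. It should still flag shortened inserts.

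Wells with enlarged backbones will go for PCR over the cat promoter and sequencing. IS10 bounded by a 9 bp duplication, around 50 bp upstream of the coding sequence, confirms the event. I will replace those wells with unaffected clones grown under mild selection.

There is little comparative evidence behind the dose, so I will test it before fixing the programme. The robot can run each variant at 10 and 40 µg/ml, making a 1:1000 transfer daily for six days. I will overlay the daily miniprep digests on traces from the input DNA and a stable control plasmid.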